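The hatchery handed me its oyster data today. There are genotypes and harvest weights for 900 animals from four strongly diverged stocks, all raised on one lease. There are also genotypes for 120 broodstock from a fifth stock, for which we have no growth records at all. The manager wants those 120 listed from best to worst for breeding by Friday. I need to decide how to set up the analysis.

I'll make the intercept my only fixed effect: y = μ + u + e, with u following the genomic relationships among all five stocks, and rank on predicted u. In an unseen stock, fixed stock effects usually weaken even the internal ranking, and fixed principal components occasionally wreck it. Random folds would hide that by keeping every stock in training. The evidence elsewhere is mixed, so I'll compare specifications by withholding whole stocks and scoring correlations within each. I'll watch the worst loss and switch only for consistent gains.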